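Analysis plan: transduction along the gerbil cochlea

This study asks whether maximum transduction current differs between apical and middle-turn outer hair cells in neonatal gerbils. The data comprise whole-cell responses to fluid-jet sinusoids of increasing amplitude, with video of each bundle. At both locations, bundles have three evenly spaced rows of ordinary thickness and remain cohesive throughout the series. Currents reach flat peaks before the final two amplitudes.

Maximum current will be read directly from the saturated sinusoidal responses. This reading can be too low in malformed bundles, where surplus or crowded rows may separate before all channels are recruited. Such bundles warrant paired bursts with an intervening excitatory step. The bundles here are normally built and saturate while intact, so the existing recordings are sufficient.

For every cell, we will calculate the peak-to-peak current of each complete cycle and average across the final two amplitudes. Sweeps following seal failure or lasting current loss will be excluded, and the same series resistance limit will apply at both locations. An analyst unaware of location will make these decisions.

The primary comparison will use a mixed model with cochlear location and postnatal age as fixed effects and animal as a random intercept. We will report the difference in maximum current with its 95% confidence interval, along with individual values and the numbers of cells and animals. A sensitivity analysis will correct for voltage error due to residual series resistance.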